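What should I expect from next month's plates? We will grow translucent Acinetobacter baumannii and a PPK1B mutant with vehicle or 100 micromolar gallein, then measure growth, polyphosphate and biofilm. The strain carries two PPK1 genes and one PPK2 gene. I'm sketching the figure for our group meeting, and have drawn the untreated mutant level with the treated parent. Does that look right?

Your sketch equates losing one enzyme with inhibiting several. A compound that reaches a whole family can do things that a single knockout cannot, even when the knockout depletes the product, because the trait may rest on a member that makes little. Gallein inhibits both PPK1s and PPK2, whereas your mutant retains PPK1A and PPK2. The mutant may therefore understate the drug's effect, tempting you to call that effect unrelated to PPK1.

I would draw the mutant with less polyphosphate but normal biofilm, and gallein reducing biofilm in both strains. It is PPK1A whose loss can impair biofilm, despite leaving polyphosphate about normal. You couldn't deduce that from enzyme activity, and the explanation is unknown. Other groups get mixed results, so treat the drawing as a prediction to test.

Add a PPK1A mutant of the same phase and passage, with and without gallein. If that copy is responsible, its untreated bar should match the treated parent and fall no further with drug. Verify that this level lies above the assay's floor and that growth is unaffected, then confirm by complementation.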